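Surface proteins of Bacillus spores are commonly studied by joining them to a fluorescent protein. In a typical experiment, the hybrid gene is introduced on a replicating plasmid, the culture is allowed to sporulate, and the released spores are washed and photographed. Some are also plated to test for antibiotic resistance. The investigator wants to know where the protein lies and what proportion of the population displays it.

Most people first take the resistant percentage as the labeled percentage. Yet many spores may be dark even when retention exceeds 99%, since carrying a marker does not ensure that a fusion is made and assembled. When proportions matter, integrate a single copy at a neutral chromosomal locus. The signal is weaker, but labeling can exceed 90%. Choose several hundred spores in brightfield, score them against an untagged control, and report the fluorescent fraction. Always make this count, because the supporting evidence covers only exosporium proteins in one species.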